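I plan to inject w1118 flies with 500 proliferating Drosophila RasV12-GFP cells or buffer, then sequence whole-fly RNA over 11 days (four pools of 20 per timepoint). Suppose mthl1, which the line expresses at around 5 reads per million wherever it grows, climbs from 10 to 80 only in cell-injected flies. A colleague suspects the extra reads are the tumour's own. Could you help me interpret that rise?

Cell-injected flies differ from buffer controls in containing a growing mass of foreign RNA, so the colleague's suggestion deserves a calculation. Whole-fly reads per million are an average of the host and tumour values, weighted by each one's share of the library. If the host stayed at 10 and the tumour expresses 5, every mixture would lie between 5 and 10. Even a library made entirely of tumour RNA would give only 5. For a tumour supplying half the reads to explain 80, it would need to express mthl1 at 150, thirty times its stated level wherever it grows.

Tumour RNA therefore dilutes the signal. If it supplies 10% of the reads, the host value must be about 88, and if it supplies half, the host value must be 155. This error does not cancel against the buffer control, but it makes the observed rise an underestimate.

A second difference is that tumour-bearing flies may lose ovary, fat body or muscle, raising the share of transcripts from the spared tissues. To produce an eightfold rise that way, roughly seven-eighths of host mRNA would have to disappear while mthl1 transcripts were fully retained. Wasting could contribute modestly at late timepoints, but it is unlikely to approach that scale. Ageing and the injection wound are shared with the buffer flies, which show no rise.

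The extra reads therefore come from the host. The best reading is that the injected cells induce host mthl1, raising its share of host transcripts by at least about eightfold. GFP reads, compared with their level in the pure line, can give a rough tumour fraction for refining that figure. Which tissue responds, and whether it makes more transcript per cell or gains more expressing cells, would require tissue-level measurements.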